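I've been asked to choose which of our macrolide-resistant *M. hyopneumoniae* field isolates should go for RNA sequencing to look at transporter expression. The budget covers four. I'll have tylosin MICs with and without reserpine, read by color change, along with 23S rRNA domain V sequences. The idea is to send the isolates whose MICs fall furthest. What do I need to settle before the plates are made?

The reserpine dose matters most. The standard 20 µg/mL addition holds back this organism even without antibiotic, so I could spend the budget on whichever isolates tolerate the additive worst. I'll plan around 5 µg/mL, which spares growth and can still reveal hundredfold drops.

That knowledge comes from the ATCC 25934 lineage in one medium, so our isolates need checking first. I'll compare 5, 10 and 20 µg/mL without tylosin against matched solvent and untreated cultures, then confirm a lag-free dose with daily colony counts over 96 hours. I'll depart from 5 only if those results support it.

Both MIC series get equal solvent, and each isolate gets reserpine-only, solvent-only and untreated wells. My ranking number is the MIC without reserpine divided by the MIC with it. It can only suggest efflux, and a flat result won't prove its absence. A domain V mutation won't disqualify anything, as the mechanisms can coexist.

I'll send up to four isolates with the largest repeatable ratios of at least four, choosing only among those whose controls turn together.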